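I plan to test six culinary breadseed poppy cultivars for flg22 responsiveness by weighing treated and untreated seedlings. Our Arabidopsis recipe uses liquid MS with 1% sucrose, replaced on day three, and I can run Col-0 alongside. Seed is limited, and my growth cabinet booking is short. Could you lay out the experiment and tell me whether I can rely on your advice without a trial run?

You can go straight to the full experiment, provided you drop both the sucrose in the treatment medium and the day-three replacement. With your present recipe, most responsive poppy cultivars show no clear inhibition, and the occasional one responds erratically. Col-0 responds anyway, so it would give you no warning.

1. Grow the poppies for 2–5 days on solid MS with vitamins and 1% sucrose, with 16-hour days at 23–25 °C. Sucrose is fine at this stage.
2. Fill 24-well plates with 500 µL per well of liquid MS containing vitamins and no sucrose. Include either 5 µM flg22 or water.
3. Transfer at least eight seedlings per cultivar to each treatment.
4. Leave them for 5–7 days without replacing the medium. Run Col-0 by your existing recipe to verify the peptide.
5. Weigh the seedlings. For each cultivar, calculate percent inhibition as 100 × (1 − mean flg22 weight / mean water weight).
6. Repeat independently.
7. Test any remaining negatives for a reactive oxygen burst, using Amplex Red on seedling roots or luminol on adult leaf discs. Avoid callose staining and luminol on whole sucrose-grown seedlings, because both miss responses in poppy.

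You can rely on these culture conditions without a pilot. They consistently leave responsive poppies about 25% lighter, a smaller effect than you see in Arabidopsis. Both recommended reactive oxygen tests also work in poppy.

What you cannot assume is that your peptide stock is active or that each of your six cultivars responds. The control and the independent repeat address those questions within the experiment. Nor can you count on making just one of the two changes, because the separate contributions of sugar and replacement are unresolved.

Spend your seed on the sucrose-free, unrefreshed assay and its repeat, and call a cultivar insensitive only if growth and reactive oxygen are both negative with verified peptide.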